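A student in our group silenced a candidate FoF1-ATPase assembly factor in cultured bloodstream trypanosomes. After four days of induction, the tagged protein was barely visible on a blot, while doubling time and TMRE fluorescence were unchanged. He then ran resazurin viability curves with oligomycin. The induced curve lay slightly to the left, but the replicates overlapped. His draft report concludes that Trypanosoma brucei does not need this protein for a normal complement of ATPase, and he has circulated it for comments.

The conclusion is premature. Surplus enzyme keeps growth and TMRE normal despite heavy losses, and even severe depletion may only halve the oligomycin EC50. His overlapping curves could conceal a real defect.

He should repeat the assay with carboxyatractyloside, which restricts ATP entry through the ADP/ATP carrier. Subunit depletion can lower its EC50 by an order of magnitude or more. Whether assembly factors behave alike is uncertain, so he should first compare both drugs on a viable OSCP knockdown and parental cells, each induced and uninduced.

After checking that millimolar doses will dissolve, he can run ten doses in threefold steps, placing both induction states on one plate with separate drug-free wells. The result is EC50(uninduced)/EC50(induced), judged on a log scale against parental scatter. If uninduced cells never reach half inhibition, he should report a minimum shift.

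Sensitization would justify blue native immunoblots and a safranin O test of ATP-driven polarization after permeabilization. He should also blot the carrier, whose loss could mimic an ATPase defect.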